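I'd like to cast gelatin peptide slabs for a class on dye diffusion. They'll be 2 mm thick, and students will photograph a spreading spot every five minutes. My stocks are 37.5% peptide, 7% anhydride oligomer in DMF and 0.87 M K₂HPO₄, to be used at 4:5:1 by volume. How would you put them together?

Notice that you're adding a concentrate to something that will soon stop flowing. Concentrates can cause clumping where they enter, and clumps can't be stirred away once a network grows around them.

Your phosphate will precipitate the peptide, probably by salting out, and any oligomer present will start cross-linking around the solid. The slabs would be weak and uneven. I'd suspect distorted spots too, which students might mistake for their own measuring errors.

The white material does redissolve, so deal with it while there is no oligomer in the tube. For each millilitre of gel, put 100 µL of phosphate into 400 µL of peptide. Mix thoroughly for 30 s or more, until no cloudiness is left. Saving the phosphate for last would lose you that chance. Then add 500 µL of oligomer, vortex for 5 s and pour promptly.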